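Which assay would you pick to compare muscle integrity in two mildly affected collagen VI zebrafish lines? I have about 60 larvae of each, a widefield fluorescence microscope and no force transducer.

I'd use whole-mount phalloidin staining after a standardized swimming challenge, scored as the fraction of somites with damaged fibers. Mild collagen VI mutants can look nearly normal at rest, so loading the muscle gives you the best chance of separating the lines, and detached fibers are visible on a widefield microscope.

Work at 3 to 4 dpf, with stage-matched wild types, ideally siblings from each line. Spend about ten larvae per line on a pilot, starting with 1% methylcellulose in embryo medium for 1 to 2 hours at 28 °C and prodding at regular intervals. Adjust the duration until mutants show some damage and wild types almost none. Then split the remainder into about 30 challenged and 20 rested. Check that both lines swim similarly, because an inactive line will look protected.

Rinse and fix straight away in 4% PFA overnight at 4 °C. Permeabilize in 2% Triton for 2 hours, then stain overnight with phalloidin at about 1:50 to 1:100, depending on your stock, with no more than 15 per tube. Avoid methanol, which ruins the staining. Mount laterally and focus through the same ten somites around the cloaca at 20x, scoring detached, broken or wavy fibers blind. Treat each larva as one observation, and include several clutches if you can. These numbers will reveal a moderate or large difference but could miss a subtle one.

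Birefringence is the best alternative, and needs only two polarizing filters. It's quicker and better for following live fish over time, but can miss mild defects and depends strongly on orientation. You can image the same larvae just before fixing, so it costs no extra fish.

If neither shows a difference, filmed touch-evoked escapes can reveal weakness without tears, although they also reflect neural function. Electron microscopy on a few larvae is the better choice if you suspect mainly mitochondrial or myoseptal changes, so set some aside in glutaraldehyde before staining.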